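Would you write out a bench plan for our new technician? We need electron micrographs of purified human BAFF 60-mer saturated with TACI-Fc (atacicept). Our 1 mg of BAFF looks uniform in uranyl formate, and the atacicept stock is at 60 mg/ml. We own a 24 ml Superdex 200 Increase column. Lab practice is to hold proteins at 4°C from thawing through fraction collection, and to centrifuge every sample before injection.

Your technician needs an exception to the 4°C rule. This complex precipitates nearly completely on ice, so injecting a cold-spun supernatant can yield nothing but free receptor. The precipitate looks ruined by crosslinking, yet it dissolves into intact particles at room temperature. Write "keep the pellet and warm it" at the top of the page.

1. The day before, set the column, buffer and fraction collector out at room temperature. Use 20 mM HEPES pH 8.2, 130 mM NaCl for the run and for both proteins.
2. Calculate atacicept as BAFF mass × 2.5 × (atacicept dimer molecular weight / BAFF subunit molecular weight). That is about 10.5 mg, or 175 µl at 60 mg/ml. Add the BAFF and make the total about 340 µl.
3. Put a few microlitres on ice, then return them to the bench. Continue if the cloudiness disappears. If it persists, try a more dilute mixture, additional receptor or a monovalent binder.
4. Ice the main sample for one hour and centrifuge briefly at 4°C.
5. Transfer the supernatant to another tube and test it for BAFF before disposal. Much of the surplus receptor leaves at this step.
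6. Redissolve the pellet in room-temperature buffer, and do the pre-injection spin in an unchilled rotor.
7. Run the column at 0.6 ml/min. Collect the early peak, before free atacicept, into tubes kept off ice.
8. Confirm both proteins by SDS-PAGE. Dilute to about 20 µg/ml and stain with 2% uranyl formate.

Single complexes and aggregates both elute near the void, so judge success against your BAFF images. Coating should increase the width from roughly 220 Å to 340 Å. The chromatography and imaging have had little replication and the yield is unknown, so save a gel sample at each stage. Working at room temperature throughout is also reasonable, though it sends more free receptor onto the column.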